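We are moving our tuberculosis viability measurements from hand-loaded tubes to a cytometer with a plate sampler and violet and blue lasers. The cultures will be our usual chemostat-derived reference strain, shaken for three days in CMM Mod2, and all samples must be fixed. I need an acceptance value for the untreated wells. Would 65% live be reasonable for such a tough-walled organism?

That would pass faulty plates. Young H37Rv grown this way gives about 90–95% calcein-only cells despite its envelope, and an automatic sampler doesn't change the staining.

Incubate with fresh calcein violet-AM and Sytox green first, then pellet and fix. Redraw your gates on the new instrument, taking the calcein cutoff from unstained wells, the live region's Sytox limit from stained young untreated wells, and the dead region from stained heat-killed wells. Make about 90% your target, and hold back any plate near 65% while you examine gating, culture age, dye freshness and aggregation.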